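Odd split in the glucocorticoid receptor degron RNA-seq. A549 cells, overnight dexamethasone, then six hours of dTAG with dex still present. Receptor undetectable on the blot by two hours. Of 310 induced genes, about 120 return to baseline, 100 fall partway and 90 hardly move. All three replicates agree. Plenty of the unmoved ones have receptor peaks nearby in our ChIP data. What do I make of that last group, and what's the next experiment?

My best bet is that many of the 90 are stable mRNAs that built up overnight and whose transcription has already stopped. They've had only about four hours without receptor, and a message with a 12-hour half-life would still be at roughly 80%.

Check your existing reads first by counting introns and exons separately. This works best with ribo-depleted libraries, though poly(A) data often contain enough intronic signal. The possibilities, likeliest first, are:

- The message is long-lived. Intronic signal will have returned to baseline while exonic signal stays high, and the partial group probably has intermediate half-lives.
- A downstream factor sustains transcription. Overnight dex induces other transcription factors that can outlast the receptor, so intronic signal stays high and may fall later.
- A little receptor survives on chromatin, enough for the most sensitive genes. Intronic signal also stays high, but ChIP-qPCR after dTAG should show residual binding, and 1 µM mifepristone should reduce transcription.

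Nearby peaks don't distinguish these, because the receptor binds thousands of sites, many with no effect on the nearest gene.

Next I'd reverse the order, so that previously induced message can't mimic independence. Give uninduced cells dTAG or vehicle for two to four hours, confirm receptor loss, then continue overnight with or without dex. Genes that no longer rise need the receptor for induction.

Maintenance may work differently, so alongside that, measure nascent transcription in already induced cells at 0, 2, 6, 12 and 24 hours of dTAG, keeping dex present, with time-matched dex-only and uninduced controls. Intronic qPCR on about ten unmoved genes and a few from each other group is enough to start. Treat with DNase and include no-RT controls, since these primers also amplify genomic DNA. For an answer on all 90, use TT-seq or PRO-seq at 0, 2 and 6 hours.

If transcription collapses early, those genes are receptor-dependent and simply slow to clear. For any that need the receptor for induction but keep transcribing without it, look for shared motifs and knock down the best dex-induced candidate factor. I'd only pursue chromatin memory after that.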